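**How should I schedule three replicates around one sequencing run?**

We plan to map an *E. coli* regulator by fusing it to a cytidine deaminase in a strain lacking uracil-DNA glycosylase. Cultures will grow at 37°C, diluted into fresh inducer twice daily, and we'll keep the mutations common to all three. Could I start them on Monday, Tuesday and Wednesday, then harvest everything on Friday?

**Best answer**

Your cultures would spend different lengths of time multiplying while acquiring changes that may slow them down. Given enough generations, the least handicapped members of a population tend to replace the rest. Yeast deletion strains from a library, for instance, can survive drug stress that kills freshly made equivalents, probably because repeated growth has favoured compensating mutations.

Here the possible handicap is your signal, since you are mutating promoters. Monday's culture could be the least edited by Friday. Because you keep only shared variants, any site that drops below detection in that flask disappears from your whole map.

With a *Pseudomonas* regulator, editing can peak at about 24 hours and then fall across targets despite continued induction, probably because edited cells are outgrown. That is only grounds for suspicion in *E. coli*, so measure the best induction time before booking the run. Sanger sequence several strong and weak known targets at 12, 24, 48 and 72 hours, scoring each promoter's most edited base. Then stagger the starts however you like, but harvest each culture at the peak age and freeze its pellet. Send all three together for sequencing at about 100-fold coverage.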